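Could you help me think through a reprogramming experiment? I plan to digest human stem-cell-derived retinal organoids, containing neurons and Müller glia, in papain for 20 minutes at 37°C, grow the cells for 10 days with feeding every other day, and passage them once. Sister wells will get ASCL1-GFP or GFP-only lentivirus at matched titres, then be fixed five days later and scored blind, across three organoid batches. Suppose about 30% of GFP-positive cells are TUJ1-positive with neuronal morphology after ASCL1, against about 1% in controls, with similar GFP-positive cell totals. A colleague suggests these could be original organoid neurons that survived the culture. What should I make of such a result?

Some original neurons could come through, although papain, ten days on a dish and a passage strongly favour glia. What matters is whether enough survive to explain your numbers. Both sets of wells come from the same suspension, so leftover neurons should be equally common in each, and your GFP-only wells put them, together with any spontaneous differentiation, at about 1% of transduced cells.

For survivors to account for 30%, ASCL1 would have to enrich them roughly thirtyfold in five days. Neurons don't divide, and heavy loss of glia would have reduced your GFP-positive total. The remaining route is that nearly a third of the cells were still neurons after passaging, and that almost all of those then died unless they received ASCL1. That is very implausible in a culture already selected for glia.

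With blind scoring and agreement across three batches, you should read the result as ASCL1 generating new neuron-like cells from your Müller glia cultures, in roughly 29% of transduced cells above background.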